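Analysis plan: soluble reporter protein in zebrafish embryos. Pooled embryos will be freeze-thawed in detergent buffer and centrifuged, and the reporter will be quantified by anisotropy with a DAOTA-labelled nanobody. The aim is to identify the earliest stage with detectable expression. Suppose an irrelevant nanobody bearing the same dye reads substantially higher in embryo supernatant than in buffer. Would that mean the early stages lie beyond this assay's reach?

Such a reading could include removable background. In HEK293T freeze-thaw lysate, a warm nuclease step lowers background that spinning leaves; embryos need their own check.

We will split one lysate containing 5 mM MgCl2 three ways for 1.5 hours: iced, at 37 °C without enzyme, and at 37 °C with UltraNuclease. After spinning, we will compare control-probe readings with buffer. An enzyme-only drop implicates nucleic acids, while equal warm drops implicate incubation. If background falls and the reporter survives, we will adopt the treatment and set the limit from matched, treated, reporter-free lysate.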